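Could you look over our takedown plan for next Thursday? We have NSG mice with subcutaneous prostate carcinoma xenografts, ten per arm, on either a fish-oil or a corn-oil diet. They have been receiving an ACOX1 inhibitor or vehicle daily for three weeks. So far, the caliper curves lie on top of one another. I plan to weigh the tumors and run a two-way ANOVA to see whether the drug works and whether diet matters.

Comparing sizes and weights is customary, but it counts fluid and dead tissue as cancer. In your fish-oil arm, those materials, and possibly stroma, could fill the space left by killed cells and conceal the whole response. This is not firmly established, so declare viable burden your primary endpoint now and compare it with size afterward.

On Thursday, photograph and weigh every tumor, then bisect, drain uniformly and reweigh it to record fluid loss. Fix and embed full cross-sections gently. At three or more evenly spaced depths, stain for pan-keratin, vimentin and nuclei, with H&E alongside.

Above all, score the entire section, blinded and with unchanging thresholds. Accept only keratin-positive cells with intact nuclei outside necrosis, and exclude skin. Their area divided by tissue area, including necrosis and stroma but not holes, is the viable fraction. Multiply it by drained weight.

Run your ANOVA on the log of that product, testing the interaction and each diet's drug-versus-vehicle contrast. Check every arm against manual outlines, and keep torn sections, which may represent your strongest responses.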